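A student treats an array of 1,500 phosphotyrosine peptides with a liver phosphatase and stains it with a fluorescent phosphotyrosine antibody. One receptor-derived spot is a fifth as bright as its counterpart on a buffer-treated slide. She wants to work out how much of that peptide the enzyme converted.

Brightness relative to buffer is roughly p × a, where p is the fraction of phosphopeptide remaining and a is its relative accessibility to antibody. Thus loss = 1 − pa. Removing 80% of the phosphate and covering 80% with bound enzyme give identical readings, so she must separate the factors.

A catalytic mutant at equal concentration tests whether loss needs turnover, although it may trap true substrates. Staining for enzyme, and stripping it off before phosphotyrosine staining, tests a. Measuring product from soluble peptide by HPLC eliminates a altogether and can establish dephosphorylation.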